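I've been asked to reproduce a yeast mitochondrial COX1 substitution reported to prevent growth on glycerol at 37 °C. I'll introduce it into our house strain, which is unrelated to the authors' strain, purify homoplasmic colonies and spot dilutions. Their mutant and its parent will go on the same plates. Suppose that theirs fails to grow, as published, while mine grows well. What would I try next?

I'd be tempted to blame temperature or medium, but their mutant failing on the same plate would clear both.

That leaves the same substitution sitting in two different genomes. A change can be tolerated in one and crippling in another because of a second difference that is invisible alone. Our mitochondrial DNA might be protective, and I could end up declaring the substitution irrelevant. This is only a hypothesis in yeast, and nuclear differences are also candidates.

Flies show that it can happen, though: CoI T300I is temperature-lethal with CoIII leucine 109 and rescued by the usual proline. The mitochondrial donor has to match the original.

So I'd compare all the mitochondrial coding sequences before picking more colonies. I'd then remake the substitution in their parent's mitochondrial genome and move it by cytoduction into our strain, first cleared of its own mitochondrial DNA. The unmutated parental genome would go in separately as a control. If the haplotype is responsible, only the remade mutant should fail at 37 °C.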